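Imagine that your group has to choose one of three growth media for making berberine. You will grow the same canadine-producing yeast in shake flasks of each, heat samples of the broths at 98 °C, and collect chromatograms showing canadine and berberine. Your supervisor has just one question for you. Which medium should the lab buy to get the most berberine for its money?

The usual approach is to heat until the canadine has mostly gone and then compare berberine, but that prices three unfinished reactions. Canadine largely disappears within 4 hours, while 36 hours gives you about four times as much product. Your costs would be inflated, and your ranking could be wrong.

So budget about 36 hours, and follow berberine in each broth. Use sealed replicate tubes with matching air headspace, weighed to correct for lost water, and pull them at 0, 4, 12, 24, 36 and 48 hours. A broth is finished when berberine stops rising beyond replicate error over many hours.

Why the zero-hour tubes? Some berberine may be there already. Subtract it and divide by starting canadine, all in molar units, to get the net yield. That varies from roughly a third to 80% between broths, so you cannot apply one medium's yield to another.

Then divide each medium's price per liter by its total berberine per liter at the plateau, and buy the one with the lowest figure.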